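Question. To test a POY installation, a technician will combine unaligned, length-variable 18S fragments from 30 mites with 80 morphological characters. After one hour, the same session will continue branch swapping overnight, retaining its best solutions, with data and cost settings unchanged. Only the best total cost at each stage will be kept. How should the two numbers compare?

Model answer. An unlucky random start might make a fresh search worse, but this one continues from its retained solutions.

The setup does allow one dataset to be adjusted to suit another. When alignment and tree are chosen together, nucleotides can shift toward the morphological tree and conceal conflict. A study of relationships would therefore fix structurally homologous sites, optimize only ambiguous regions and separate non-homologous helices.

Such shifting may well happen here. It misleads, however, only when someone reads the tree, alignment or score as biological evidence. The technician is merely asking whether further searching lowers the same objective, and a saving counts however it arises.

The overnight cost should be equal to or lower than the first. Run the fragments unaligned as planned and record both numbers.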